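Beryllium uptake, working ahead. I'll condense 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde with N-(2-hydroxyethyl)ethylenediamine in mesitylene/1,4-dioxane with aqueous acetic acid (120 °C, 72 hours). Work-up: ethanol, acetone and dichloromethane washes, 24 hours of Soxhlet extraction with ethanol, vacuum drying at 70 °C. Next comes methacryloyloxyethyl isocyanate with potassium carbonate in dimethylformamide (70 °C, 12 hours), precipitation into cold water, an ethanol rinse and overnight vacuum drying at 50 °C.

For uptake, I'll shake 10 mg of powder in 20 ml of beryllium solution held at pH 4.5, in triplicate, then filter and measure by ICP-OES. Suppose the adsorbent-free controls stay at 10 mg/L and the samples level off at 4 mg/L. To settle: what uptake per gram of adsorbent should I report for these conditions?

The aldehyde condenses with the amine to give a ketoenamine material rich in oxygen and nitrogen donors, and the isocyanate then attaches methacrylate groups through urethane or urea links. Beryllium is a small, hard cation that binds well to oxygen donors. Uptake is measured by difference: whatever leaves solution, beyond any loss in the adsorbent-free controls, is assigned to the powder.

The controls stay at 10 mg/L, so precipitation and losses to the vessel or filter are negligible at pH 4.5. The plateau at 4 mg/L can serve as the equilibrium concentration.

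Could mesitylene or dioxane left in the powder distort this? They would have to make up an appreciable share of the weighed mass or interfere with the beryllium measurement. Both are soluble in the wash solvents, and the material goes through 24 hours of Soxhlet extraction, a further 12 hours in hot dimethylformamide, precipitation and two vacuum dryings. Only traces should survive. Even a residue of 1% by mass would shift the uptake by only about 1%. If all of it leached, it would give roughly 5 mg/L of organic solvent, far too little to disturb ICP-OES, and neither solvent binds beryllium appreciably in water. No correction or extra purification is needed.

The uptake follows from the mass balance:

q = (C₀ − Cₑ) × V / m = (10 − 4) mg/L × 0.020 L / 0.010 g = 12 mg/g.

Each flask starts with 0.20 mg of beryllium and loses 0.12 mg to the powder, which is 60% removal.

I will report 12 mg of beryllium per gram of adsorbent (about 1.3 mmol/g), with the standard deviation of the triplicates, at pH 4.5, an initial concentration of 10 mg/L, a dose of 0.5 g/L and an equilibrium concentration of 4 mg/L.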